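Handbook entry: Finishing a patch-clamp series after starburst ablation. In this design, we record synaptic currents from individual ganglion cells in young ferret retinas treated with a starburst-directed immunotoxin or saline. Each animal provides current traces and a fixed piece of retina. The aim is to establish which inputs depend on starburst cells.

1. Section the fixed piece vertically, matching age and eccentricity across groups. The patch rig focuses on the ganglion cell layer, which can remain mostly intact despite severe losses deeper in the tissue.

2. Always include calretinin or calbindin alongside ChAT, Brn3a and DAPI. Both reveal horizontal cells, which can be hit as hard as the target. Neither starburst-only antibody staining nor healthy-looking photoreceptors excludes this, because killing depends on each living cell's uptake and susceptibility.

3. Score classes separately and measure retinal thickness. Look for horizontal cells at the inner nuclear layer's outer border, as combined totals conceal sparse populations.

4. Express depletion as 1 − (treated density / control density), in cells per millimeter with animals as replicates. Judge its size against starburst depletion, because small groups can leave real losses nonsignificant.

5. Verify surprises with another marker, since surviving cells may simply express less antigen.

6. Describe changed currents as treatment effects if another class is substantially reduced or horizontal cells were skipped. The starburst contribution is then unknown.

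7. Repeat for each new preparation, because how widely this damage occurs is uncertain.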